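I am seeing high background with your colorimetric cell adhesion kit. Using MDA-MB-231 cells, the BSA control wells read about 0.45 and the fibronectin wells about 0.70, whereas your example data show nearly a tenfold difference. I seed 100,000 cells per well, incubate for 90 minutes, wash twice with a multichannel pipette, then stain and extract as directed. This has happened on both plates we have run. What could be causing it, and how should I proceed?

The likeliest cause is that unbound cells are staying in the wells. MDA-MB-231 cells are sticky, and 100,000 per well is crowded enough for clumps to survive two washes. Long incubations also let them attach to BSA.

For the next plate, I would make these changes:

1. Compare 25,000 and 50,000 cells per well at 30 and 60 minutes, in triplicate, using a single-cell suspension.
2. Wash four or five times with 200 µL of PBS containing calcium and magnesium. Dispense gently down the wall, and empty the wells completely each time.
3. Wash the cells and seed them in serum-free medium with 0.1 to 0.5% BSA. Serum carried over from trypsin neutralisation supplies adhesive vitronectin and fibronectin.
4. Include cell-free wells that go through staining and extraction, and subtract their reading.

Look at the BSA wells under the microscope before staining. Many round cells point to crowding or insufficient washing, while spread cells suggest serum carryover or poor blocking. If the wells are nearly empty but still read high, residual dye is responsible, so rinse with water until the rinse is colourless and air dry before extraction.

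If cells still stick to BSA, block with 1% heat-denatured BSA for an hour. Should that fail, send us the lot number, raw readings and well images so we can investigate the plates.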